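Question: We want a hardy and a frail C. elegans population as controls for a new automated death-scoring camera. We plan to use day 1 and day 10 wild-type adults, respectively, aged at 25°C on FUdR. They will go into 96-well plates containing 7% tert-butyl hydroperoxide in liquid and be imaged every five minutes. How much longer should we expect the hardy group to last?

Best answer: You have labelled your controls by their position in time, which presumes that performance only goes downhill. Wherever a capacity keeps building after maturity, a later sample can be nearer its maximum than an earlier one, and the labels end up swapped.

Under your conditions, peroxide resistance can increase until about day 10. Your "frail" worms may therefore live longer, and you could spend weeks debugging a camera that is telling the truth. This rise probably reflects real defenses, since it persists when feeding is impaired and depends on SKN-1 and autophagy.

Don't count on day 1 as the resistant baseline, or borrow a peak age from another assay. Resistance can top out near day 3 on acute juglone and near day 6 in liquid at 42°C. Reports also conflict on whether it rises at all, so establish the direction and size yourself. Score days 1, 3, 5, 8, 10 and 12 by hand, with at least three biological replicates of twenty worms, adding older ages if no decline appears. Run heat too, to see whether the ranking extends beyond peroxide. Then take your controls from the measured high and low points.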